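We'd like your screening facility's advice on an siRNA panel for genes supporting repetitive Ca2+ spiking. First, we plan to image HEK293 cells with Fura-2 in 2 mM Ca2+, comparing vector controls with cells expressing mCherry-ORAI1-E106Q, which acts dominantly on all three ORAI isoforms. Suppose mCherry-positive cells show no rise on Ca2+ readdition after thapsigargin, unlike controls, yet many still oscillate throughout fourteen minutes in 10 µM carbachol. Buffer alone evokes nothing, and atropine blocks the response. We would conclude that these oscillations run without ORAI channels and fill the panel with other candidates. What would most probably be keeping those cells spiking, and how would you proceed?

The buffer and atropine controls persuade me that the spikes are real muscarinic responses, presumably IP3 receptor release from the ER. But each spike loses some calcium to plasma membrane pumps, so I expect HEK293 oscillations to run down within several minutes without entry. Fourteen minutes of spiking suggests that something is replenishing the store.

Does the flat readdition trace exclude ORAI? Fura-2 reports bulk cytosolic calcium, the balance of entry and removal, so a small influx could be cleared by pumps and mitochondria without a visible rise. E106Q works by mixing with native subunits, and its ability to poison all three isoforms doesn't guarantee that every channel contains a mutant. A few intact channels could remain, especially in cells with modest expression. With SERCA working, as it is in carbachol, calcium entering at ER junctions can be captured efficiently, and it only has to replace the small net loss per spike. Strong but incomplete inhibition could therefore produce both observations.

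What about other routes? TRPC or other receptor-operated channels could escape a thapsigargin test, but nothing here positively points to them. Arachidonate-regulated channels contain ORAI subunits themselves. Pure internal recycling seems unlikely to last with extrusion intact, and untransfected cells don't explain spiking in mCherry-positive ones.

My best reading, probable though unproven, is that residual native ORAI entry, below the assay's detection limit, is refilling the ER and sustaining IP3 receptor spikes. Before fixing the panel, I would run the same carbachol protocol in ORAI1/2/3 triple knockout cells alongside their parental line, with a calcium-free condition to define rundown without entry. I expect the knockouts to give a few early spikes and then fall largely silent. Unless they keep oscillating, I would retain the ORAI and STIM genes in the panel, targeted in combination because partial knockdown could also leave enough entry.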